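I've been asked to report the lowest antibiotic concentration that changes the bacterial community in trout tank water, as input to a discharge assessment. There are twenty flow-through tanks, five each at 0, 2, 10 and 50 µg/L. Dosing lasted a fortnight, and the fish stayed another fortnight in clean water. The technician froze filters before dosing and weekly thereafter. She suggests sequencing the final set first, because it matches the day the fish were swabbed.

Each filter holds whatever bacteria were suspended that day, in water that is constantly replaced. Flow plausibly carries off both the drug and the shifted community, so water can resemble controls within a week of washout even while skin remains altered. Her final set could make an active concentration look harmless. So could week one, since low doses may need two weeks to show.

I'll sequence the last dosing day first, then baseline, then washout. For each concentration and date, I'll calculate Bray–Curtis dissimilarities at equal depth and run PERMANOVA against that day's controls, permuting tanks. I'll call the water disturbed only where treated-to-control distances exceed both control-to-control and baseline distances. Ten tanks give an average chance R² of about 0.11, so I need to read effect sizes against that.

My reported concentration will come from the end of exposure, with ambiguous doses marked uncertain. Evidence on timing is thin, so our own washout filters must show whether fading happened here. I won't present control-like water as evidence of recovered trout.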